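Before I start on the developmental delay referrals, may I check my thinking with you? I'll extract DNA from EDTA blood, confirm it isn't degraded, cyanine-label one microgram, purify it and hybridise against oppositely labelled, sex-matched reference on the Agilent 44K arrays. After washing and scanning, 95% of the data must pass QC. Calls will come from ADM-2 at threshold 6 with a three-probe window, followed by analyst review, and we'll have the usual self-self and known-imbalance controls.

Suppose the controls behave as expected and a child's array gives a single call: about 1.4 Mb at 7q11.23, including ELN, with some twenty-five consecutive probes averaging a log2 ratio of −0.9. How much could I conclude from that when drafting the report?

You could report a pathogenic heterozygous 7q11.23 deletion, consistent with Williams-Beuren syndrome.

Losing one of two copies ideally gives a log2 ratio of −1, so −0.9 fits a non-mosaic deletion. Could labelling bias or hybridisation noise produce that? I'd wonder with three probes and a shallow shift, but those effects typically move regional averages by a tenth or two. You have twenty-five consecutive probes at nearly half the reference signal, with good controls and no other calls. The size and position also match the recurrent deletion, including ELN, so I'm comfortable that it's real.

I'd give the ISCN description, genome build, minimum and maximum intervals and key genes, and state that the finding explains the developmental delay. I'd recommend clinical genetics referral and cardiac assessment, particularly for supravalvular aortic stenosis, along with blood pressure and calcium checks. Most cases arise de novo, though the child's array can't establish inheritance, so parental testing can be offered through counselling.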